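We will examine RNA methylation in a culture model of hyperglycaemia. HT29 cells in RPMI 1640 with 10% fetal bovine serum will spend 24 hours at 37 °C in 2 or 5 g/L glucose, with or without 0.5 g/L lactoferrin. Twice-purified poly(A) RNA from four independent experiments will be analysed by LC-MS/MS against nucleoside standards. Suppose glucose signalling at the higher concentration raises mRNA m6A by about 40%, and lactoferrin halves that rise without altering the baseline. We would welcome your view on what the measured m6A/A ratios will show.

The signal begins as methylated adenosine in cellular mRNA, so the first question is whether the cultures experience the intended contrast. The two media contain about 11 and 28 mM glucose. Consumption will lower both, but at ordinary cell densities a large gap will remain over 24 hours. That period also spans several typical mRNA half-lives, allowing the pool to reflect the new methylation level.

The modification is chemically stable during extraction, and oligo(dT) captures transcripts by their tails regardless of methylation. Deadenylated fragments are left behind, while some rRNA and small RNA may be carried along with their own m6A. To flatten a 40% rise substantially, these contaminants would have to supply a large share of the measured m6A. After two rounds of selection, residual rRNA is typically a few percent to perhaps a tenth of the material, and it is no richer in m6A than mRNA. It should reduce the apparent rise by a few percentage points at most. The tails themselves add unmethylated adenosine, lowering the absolute ratio, but this cancels between groups unless tail lengths change greatly, which nothing here suggests.

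Digestion then releases m6A and adenosine from the same molecules, so differences in RNA recovery cancel. Chromatography separates m6A from its isomer m1A, and the standards correct for the different detector responses of m6A and adenosine. Rearrangement of m1A into m6A requires alkaline conditions or heating, and mRNA contains too little m1A for this to rival the expected change.

The measured ratios should therefore follow the supposed biology. With 2 g/L glucose alone set to 1.0, the values should be about 1.0 for 2 g/L with lactoferrin, 1.4 for 5 g/L alone, and 1.2 for 5 g/L with lactoferrin. For a rough baseline m6A/A of 0.30%, these correspond to 0.30%, 0.42% and 0.36%.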